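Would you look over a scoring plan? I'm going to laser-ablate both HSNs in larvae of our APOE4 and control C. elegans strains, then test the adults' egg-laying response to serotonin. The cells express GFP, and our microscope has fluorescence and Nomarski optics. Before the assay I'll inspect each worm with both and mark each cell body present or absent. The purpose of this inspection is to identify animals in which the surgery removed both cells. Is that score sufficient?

Yes, presence or absence is the right score. More is needed when HSN appearance is used to judge how well the neuron works across genotypes. In that setting soma size and brightness can mislead, and one scores proximal axon kinks and classical degeneration in sterilized day 3 adults, checking them against internal hatching. Your inspection asks whether a cell was removed. An axon's path cannot answer that, since a bent axon does not demonstrate cell death.

Proceed as you would for any ablation.

1. Prepare operated and mock-operated larvae of each strain, with the same mounting, anesthetic and recovery. The mock animals control for handling and show what a surviving HSN looks like in that background.

2. Recover the worms onto individual plates, so that each inspection can be matched to its assay result. Leave them fertile, because you need them to lay eggs.

3. Set up the microscope on mock animals of each strain. APOE4 dims the reporter, so make sure that you can find intact cells in that strain, both by fluorescence and by Nomarski.

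4. Have a colleague code the plates. At your planned inspection, focus through both sides of each worm and record the left and right cell bodies separately.

5. Count a cell body as present even if it is faint. Where there is no fluorescence, make the Nomarski check you already intend, since a dim or bleached cell may still be there. Record a cell as uncertain if you cannot decide.

6. Admit an operated worm to the ablated group only when both cells are absent. Set aside animals with a surviving or uncertain cell before looking at their egg counts, and report how many you excluded from each strain.

Keep your present-or-absent score, and run the serotonin assay on the confirmed animals alongside their mock-operated controls.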